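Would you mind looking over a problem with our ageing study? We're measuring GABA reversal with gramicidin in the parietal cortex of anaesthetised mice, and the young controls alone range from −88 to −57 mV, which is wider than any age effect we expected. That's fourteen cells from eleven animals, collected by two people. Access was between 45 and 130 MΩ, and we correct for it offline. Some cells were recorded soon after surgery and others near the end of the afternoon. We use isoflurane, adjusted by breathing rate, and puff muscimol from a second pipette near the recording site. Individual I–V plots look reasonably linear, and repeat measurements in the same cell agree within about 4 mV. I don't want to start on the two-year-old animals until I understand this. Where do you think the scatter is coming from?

My best bet is differences in the state of the preparation, with access error second. Agreement within 4 mV argues against random noise, but a biased measurement can be both repeatable and linear.

1. Anaesthetic depth and time since surgery can really shift the reversal, through synaptic chloride loading and, via bicarbonate, CO2 retention. Breathing rate is a loose guide, so hold a consistent LFP pattern, keep the mouse at 37 °C and record within a fixed window.
2. Access correction is fragile at 130 MΩ. Misjudging it by 30 MΩ with 200 pA flowing costs 6 mV. Remeasure around every run, correct using total current and accept only cells below about 80 MΩ.
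3. Partial rupture could explain the most positive cells if your internal is high in chloride. Look for sudden access drops, and break in afterwards to confirm a shift towards 0 mV.
4. Muscimol clears slowly and can load chloride. Standardise distance, use brief puffs 30 to 60 seconds apart, and measure early.

First, have one person reanalyse all fourteen cells blind, then plot reversal against time since surgery, isoflurane percentage, access and operator. Next, run five young mice under fixed conditions, cross-checking in current clamp. An SD near 5 mV may simply be biology, in which case size the study for it and interleave the ages.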